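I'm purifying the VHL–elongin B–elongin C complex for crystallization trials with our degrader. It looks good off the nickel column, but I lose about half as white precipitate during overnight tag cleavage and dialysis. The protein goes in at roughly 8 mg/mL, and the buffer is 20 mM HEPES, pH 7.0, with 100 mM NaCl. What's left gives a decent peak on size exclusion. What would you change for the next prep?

I'd dilute to 1 to 2 mg/mL before cleavage and raise the salt, since concentrated protein moving into low salt is the likeliest cause.

- Dialyze at 4 °C against 20 mM HEPES, pH 7.5, 250 mM NaCl, 5% glycerol and 0.5 mM TCEP, which also guards against oxidation.
- Dilute or desalt promptly after elution, because imidazole and leached nickel can promote aggregation.
- Run the pellet on a gel. Mostly VHL suggests excess unassembled subunit, which is little loss, whereas all three subunits implicate the conditions.

Compare small aliquots overnight with and without protease. If only the cleaved sample precipitates, try more salt or a shorter digest. Concentrate after size exclusion in about 150 mM NaCl. Your surviving peak is fine for trials if it contains all three subunits.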